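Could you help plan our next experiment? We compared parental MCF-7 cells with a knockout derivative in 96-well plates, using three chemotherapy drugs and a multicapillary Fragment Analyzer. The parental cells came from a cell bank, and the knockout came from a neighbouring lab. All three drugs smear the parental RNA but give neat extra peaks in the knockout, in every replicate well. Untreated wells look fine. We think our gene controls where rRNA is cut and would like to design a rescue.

Your two lines came from different places, so genotype is confounded with culture history. The parental smear is the ordinary chemotherapy response. Neat peaks in the borrowed line could reflect Mycoplasma, which can change the degradation pattern without visibly affecting untreated RNA. Every well seeded from that stock would share it.

I would proceed in this order:

1. Test both lines for Mycoplasma by PCR, sampling the cultures that seeded the plates. Make no claim about the gene yet.
2. If either is positive, obtain clean cells or cure it and confirm clearance.
3. Rerun the clean pair across doses and times, extracting untreated wells alongside. Inspect the raw traces, since automatic peak calling can overlook diffuse signal.
4. If the cured knockout now smears too, infection is the likely explanation. If verified clean knockout cells retain the peaks, build the rescue and consider apoptotic or antiviral cleavage.

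Evidence for this infection effect is narrow, so your own comparison must decide. Starting with the rescue could cost months on a difference unrelated to your gene.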